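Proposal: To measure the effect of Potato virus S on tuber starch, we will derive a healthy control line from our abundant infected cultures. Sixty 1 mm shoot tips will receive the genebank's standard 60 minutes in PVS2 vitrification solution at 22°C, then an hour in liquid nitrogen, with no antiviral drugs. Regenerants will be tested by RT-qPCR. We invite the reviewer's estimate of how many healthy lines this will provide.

Review: The proposal borrows a procedure designed to keep tissue alive and asks it to destroy part of that tissue. When wanted and unwanted cells lie close together, conditions that protect the first probably protect some of the second. Here the PVS2 that brings the meristem through freezing probably saves its infected neighbours too. I would expect about half the tips to regrow and none to be clean, leaving the starch experiment without a control.

It would be natural to shorten the exposure and let ice kill more cells, but with virus S that costs shoots without curing them. Moderate extension to 90–120 minutes also fails. What can work is an exposure so long that only about 3–5% of frozen tips regrow. Freezing remains necessary, since long exposure alone clears nothing. The evidence is thin and the mechanism unproven, so treat these figures as starting points.

Please add a pilot at 120, 135 and 150 minutes, and select the time that leaves a few percent of frozen tips forming organized shoots. At that setting, budget for roughly one clean plant per 60 tips. A 95% chance of getting at least one requires about 180 tips, and I would request more. Test every regenerant at three months, and accept a line as a control only after it tests negative again following three months in the greenhouse.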